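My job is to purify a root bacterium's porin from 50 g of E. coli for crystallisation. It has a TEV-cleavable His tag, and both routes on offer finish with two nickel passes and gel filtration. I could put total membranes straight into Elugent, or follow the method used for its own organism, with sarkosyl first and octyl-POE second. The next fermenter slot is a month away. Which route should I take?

Inner membrane contamination is what people would hold against the first route, but three chromatography steps should deal with that. What bothers me is the extra treatment in the second, whose record comes entirely from another organism. A step that enriches something can also make it harder to recover, and I can't assume that its success travels with the protein.

With sarkosyl this is a real possibility. A porin expressed in E. coli can stay in the pellet afterwards, resisting even a detergent that extracts it from untreated membranes, although the two-step method suits its native host. There is no known mechanism and only one protein behind the warning, so I can't say that mine will do it. If it did, I would lose a month and be tempted to redesign a construct that had folded correctly.

I favour direct extraction, subject to a small trial. I'll test both detergents with and without sarkosyl, then blot matching amounts of each supernatant and pellet, not forgetting the wash. The two-step route stays in contention only if it recovers the porin well.

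For the batch, I'll start from 5% Elugent in 20 mM Tris-HCl pH 8.0 and 150 mM NaCl, overnight at 4 °C, then spin for an hour at 100,000 × g and dilute fourfold for nickel binding. Folding can be judged once the protein is pure. I won't swap in SB3-14 just because it extracts well, since it can inactivate TEV, and whichever detergent I choose must first pass a small cleavage test.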